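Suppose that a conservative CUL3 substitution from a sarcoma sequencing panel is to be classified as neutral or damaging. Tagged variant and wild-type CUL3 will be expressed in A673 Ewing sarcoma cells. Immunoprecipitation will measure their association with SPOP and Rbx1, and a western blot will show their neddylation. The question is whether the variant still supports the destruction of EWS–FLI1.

These assays can reveal a broken complex, but they measure neither substrate capture nor degradation. In cultured cells, the conservative CUL3 variant E358Q passes all three and still fails to lower EWS–FLI1. SPOP also binds less EWS–FLI1 in its presence, which may account for the failure.

For a new variant, the most informative measurement is substrate abundance. Express variant and wild type at several matched, nonsaturating levels, include empty vector, and blot for EWS–FLI1 without proteasome inhibitor. Adjust the conditions until wild type clearly lowers the band.

Next, compare SPOP–substrate binding at equal substrate input, since accumulated substrate can conceal weak capture. Binding counts for less than abundance, which also reflects failed ubiquitin transfer.

If a line naturally carries the variant, deplete CUL3 and SPOP separately in it and in wild-type lines, verifying each depletion. A substrate rise confined to wild-type lines is supporting evidence of an impaired pathway.

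Accept a variant that matches wild type across doses as functional for EWS–FLI1 under these conditions. If it reproducibly lowers the substrate less, reject the neutral call and measure half-life to confirm slower turnover.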